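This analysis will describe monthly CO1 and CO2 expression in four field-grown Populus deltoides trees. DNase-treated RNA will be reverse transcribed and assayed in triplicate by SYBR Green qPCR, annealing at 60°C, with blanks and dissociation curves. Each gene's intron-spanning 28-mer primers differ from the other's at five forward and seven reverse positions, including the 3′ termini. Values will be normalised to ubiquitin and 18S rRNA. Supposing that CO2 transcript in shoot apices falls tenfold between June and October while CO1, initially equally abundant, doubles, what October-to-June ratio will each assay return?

Relative SYBR Green qPCR works best on clean RNA from comparable tissues, with a target that the primers can distinguish from everything else. Your material tests those assumptions in two ways: the genes are close paralogues, and the apices change from growing tips to buds.

Cross-priming would matter most for CO2 in October. If both transcripts start at 1, they finish at 2 for CO1 and 0.1 for CO2, a twentyfold excess of the wrong template. If the CO2 assay detected CO1 at 1% of its proper response, the ratio would be about 0.12, and it would take roughly 5% to push it to 0.2. Dissociation curves might miss this because the products could melt similarly. However, five and seven mismatches, including both 3′ termini, should suppress amplification by many orders of magnitude at 60°C with an ordinary non-proofreading Taq. Both primers must misprime to create an amplifiable product, so leakage should be far below 1%. DNase treatment and the intron-spanning design also leave little room for a genomic contribution.

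The other assumption is that your references represent the same thing in both months. October buds are less active and can yield RNA with more phenolics and polysaccharides. General losses in reverse transcription largely cancel on normalisation, but a real seasonal shift in the references would scale both results. A twofold rise would hide the CO1 increase, whereas erasing the CO2 decline would take a tenfold fall. Some drift is plausible, but 18S makes up a fairly steady share of total RNA, and comparing it with ubiquitin at equal input should expose a substantial shift.

I expect October-to-June ratios of about 2 for CO1 and about 0.1 for CO2. With near-perfect efficiency, that means a normalised Ct about one cycle earlier for CO1 and 3.3 cycles later for CO2, with each assay reporting its own gene.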